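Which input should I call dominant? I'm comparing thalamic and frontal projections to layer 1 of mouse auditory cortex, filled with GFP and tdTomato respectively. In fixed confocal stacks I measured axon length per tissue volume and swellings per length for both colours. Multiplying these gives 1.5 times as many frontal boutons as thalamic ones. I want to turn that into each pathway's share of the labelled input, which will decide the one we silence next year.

Best answer: Your swellings appear wherever an axon holds extra fluorescent cytoplasm. That happens at boutons, but also around mitochondria and at hollow thickenings, while synapses on thin shafts go unseen.

Each pathway therefore needs its own multiplier, p/s. Here p is the fraction of swellings that are synaptic, and s is the fraction of presynaptic sites seen optically. Depending on the preparation, a third or so of swellings may be false leads, or hardly any. Labs get different answers, and whether biology or method is responsible is untested, so check both projections yourself.

Start by seeing whether it matters. Assuming, for illustration, p of 0.6–0.95 and s of 0.75–1, each multiplier lies between 0.6 and about 1.27. Your ratio could then be roughly 0.7 to 3.2, so the ranking could reverse. To settle it:

1. Take confocal images of the axons with labelled blood vessels, then collect volume electron microscopy (EM) of that tissue, at least 40–50 µm per side.
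2. Fit an affine registration to vessel branch points.
3. Trace the EM axons crossing a 5 µm box at a labelled axon's predicted location, dropping any that stray over 5 µm from its course. One usually remains after about 40 µm, though parallel bundles may take longer.
4. Confirm the match with independently marked swellings, and use these as landmarks for neighbouring axons. Check your optical tracings for errors too.
5. Score every optical swelling for synaptic specializations to get p, and search between swellings to get s.
6. Multiply each pathway's swellings per volume by its own p/s. Divide each result by their sum to obtain its share of labelled presynaptic sites.
7. Carry through the uncertainty in all four fractions, and resample animals.

If EM is out of reach, give the raw densities with the labelled sensitivity range, and leave dominance open.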